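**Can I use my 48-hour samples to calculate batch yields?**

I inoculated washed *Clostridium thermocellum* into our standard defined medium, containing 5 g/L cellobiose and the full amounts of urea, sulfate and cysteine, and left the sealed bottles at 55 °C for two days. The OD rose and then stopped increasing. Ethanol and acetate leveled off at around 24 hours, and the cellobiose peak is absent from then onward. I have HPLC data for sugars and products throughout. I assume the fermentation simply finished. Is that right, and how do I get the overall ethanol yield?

Your bottles had their full supply of urea, and the cellobiose was gone when production ended. That is an ordinary completed batch, and you can use the endpoint.

A plateau at about 24 hours deserves suspicion when nitrogen has been withheld to prevent growth. Then this organism can quit with something like half its cellobiose remaining, possibly because certain glycolytic enzymes rely on ammonium. The remedy in that case is to put urea back and limit sulfur. Your cells had nitrogen and used up their substrate, so there is no reason to reformulate or repeat anything.

Here is the calculation.

1. Convert the initial and final concentrations to mM, allowing for any sample dilution. Use the measured starting cellobiose, which should be close to 14.6 mM.
2. Subtract final from initial cellobiose to find the amount consumed.
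3. Look at the glucose peak. If glucose accumulated, deduct half its molar increase from the cellobiose consumed, since each cellobiose contains two glucose units. The result is the amount fermented.
4. Subtract starting ethanol from final ethanol to remove any carryover. Do likewise for acetate and lactate.
5. Divide each net product by the cellobiose fermented. State the units as moles per mole of cellobiose, or halve the values to express them per glucose equivalent.
6. Compare the 48-hour values with the first samples taken after the sugar ran out. Close agreement shows that the extra incubation made little difference. Growing cultures generally make mostly acetate and ethanol, in similar amounts.
7. Calculate a yield for every bottle, and report the mean and spread.

Call the result the overall yield of a growing batch culture. If you also want rates, take them from intervals when cellobiose was still present, because dividing by the whole 48 hours would include a day when the cells had none to ferment.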